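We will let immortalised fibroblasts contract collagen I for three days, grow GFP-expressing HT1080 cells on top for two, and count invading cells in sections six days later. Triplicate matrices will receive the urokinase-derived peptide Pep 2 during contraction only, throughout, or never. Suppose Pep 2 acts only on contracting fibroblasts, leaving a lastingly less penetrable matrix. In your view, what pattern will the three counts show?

Let's follow a fibroblast first. For three days it pulls on and reorganises collagen, and in two of our arms it does so with Pep 2 present. Those two matrices have identical histories when the tumour cells arrive. In the contraction-only arm, the peptide then diffuses out with medium changes, while the fibroblasts remain alive inside. Could they remodel the gel back over the next eight days? They would have to undo most of the difference, and we have supposed that it lasts. Continued peptide might add a little if they keep contracting, but most compaction is already done.

Now we become an HT1080 cell. We land, attach, divide for two days, and spend six more working our way into the collagen. What we meet is either an ordinary matrix or a less penetrable one. Any peptide around us, whether freshly added or left over, does nothing to us under our premise.

Could it nevertheless lower the count by slowing division or killing cells? Over eight days, even a modest growth penalty would compound, so this matters in principle. But it requires a direct action on HT1080 cells that we have excluded, and it would mainly show as an extra drop in the continuously treated arm, with a thinner surface layer. It would hardly explain reduced invasion after washout.

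So we expect the most invading cells in the never-treated matrices, and similarly reduced counts in the contraction-only and throughout groups. Exposure during contraction should deliver essentially the whole effect.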